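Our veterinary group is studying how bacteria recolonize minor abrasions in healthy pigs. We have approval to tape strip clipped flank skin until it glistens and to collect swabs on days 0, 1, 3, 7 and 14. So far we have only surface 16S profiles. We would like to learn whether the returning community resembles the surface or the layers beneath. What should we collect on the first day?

Collect a deep reference from a layer that still contains measurable bacteria, and choose the injury depth separately. Bacteria live mainly in the outer layers, so a glistening wound may yield mostly contaminant DNA, making every later sample seem far from baseline.

On the human upper buttock, about 10 strips suit the reference, while 15 exhaust the detectable signal and serve as the wound. Even in people, laboratories report mixed results, so calibrate on your pigs. Measure 16S load by qPCR after 0, 5, 10 and 15 strips, extending the series if needed. The deepest level consistently above air-exposed swabs becomes your reference.

On one flank, give the surface, an intermediate depth and that reference their own 2 cm² patches. Swab each once, straight after any stripping, and verify its load against blanks. On the other flank, make four unswabbed wounds, one per follow-up, so sampling cannot disturb later time points.

For each pig, report weighted UniFrac distances to both its surface and deep references, since the surface alone may understate recovery.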